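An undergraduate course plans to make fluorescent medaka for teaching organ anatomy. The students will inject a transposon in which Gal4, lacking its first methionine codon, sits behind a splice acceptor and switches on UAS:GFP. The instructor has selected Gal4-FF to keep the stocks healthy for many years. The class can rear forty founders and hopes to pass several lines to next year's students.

Gal4 with no start codon is produced only as part of a trapped protein, at the level that the host gene sets.

**1. What does that mean for the forty founders?**
They may produce no visible lines. A fusion that is scarce and also carries an attenuated activator probably gives too little GFP to see. Rearing more fish is not a dependable cure.

**2. Which activator should the class use, given its concern for health?**
It should start with Gal4-VP16. That protein harms embryos when overexpressed, yet even bright zebrafish fusion traps have not shown overt effects. Experience is confined to one zebrafish backbone, so the students should verify brightness and health in medaka.

**3. How can they decide before rearing anything?**
They should inject both vectors in parallel, beginning with about 25 pg of DNA, with or without 25 pg of transposase mRNA. At the stage matching a three-day zebrafish, they should compare images taken under the same conditions. Controls should be dark, most transposase-treated embryos should have green cells, and 20–30% should be bright enough to keep. If Gal4-FF looks fainter, they should abandon it.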